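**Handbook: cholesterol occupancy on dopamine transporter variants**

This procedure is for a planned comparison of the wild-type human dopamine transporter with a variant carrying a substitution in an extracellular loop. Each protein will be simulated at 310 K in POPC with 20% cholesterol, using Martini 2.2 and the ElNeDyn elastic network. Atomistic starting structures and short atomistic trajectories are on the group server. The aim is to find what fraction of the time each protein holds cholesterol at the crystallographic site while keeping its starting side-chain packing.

1. Restrain tyrosine Y274 toward the protein core in both proteins, throughout equilibration and production. With the network alone, this tyrosine swings into the membrane in Martini 2.2 monoamine transporters, and cholesterol binding at the site changes considerably.

2. Try an internal distance restraint first, because it lets the protein tilt and diffuse. Apply V = ½k(x − x₀)² between the outermost tyrosine bead and a core backbone bead it points toward.

3. Take x₀ from the atomistic structure mapped to beads. Start with k ≈ RT/σ², where σ is the atomistic standard deviation of that distance, so that the spring allows realistic motion. For σ = 0.05 nm, use about 1000 kJ/mol/nm².

4. Plot the distance to confirm that the ring stays inward, since backbone deviation cannot show this. Tune k for orientation only.

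5. Run both proteins without the restraint too, because the outward state could be real. Report all four occupancies, and compare the variant with the wild type under matching treatment.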